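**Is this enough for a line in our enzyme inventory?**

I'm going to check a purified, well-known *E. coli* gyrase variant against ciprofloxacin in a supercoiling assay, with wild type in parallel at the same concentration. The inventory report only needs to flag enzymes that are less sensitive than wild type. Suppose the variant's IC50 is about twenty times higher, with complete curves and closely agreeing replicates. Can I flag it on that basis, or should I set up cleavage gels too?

**Best answer**

The important detail is that the IC50 in your example goes up, and by a wide margin. That is a direct loss of potency, and it supports the flag you want to add.

Cleavage gels become necessary when someone wants to call an enzyme sensitive because its midpoints look normal. An *E. coli* gyrase variant can keep its gepotidacin IC50 and CC50 while losing most of its maximal drug-induced cleavage. The same variant keeps a low ciprofloxacin IC50 and cleaves less with that drug too. Since midpoints don't reveal the amount of broken DNA, that situation calls for comparing baseline-subtracted cleavage plateaus as percentages of input.

Your variant would already have failed on potency. A normal plateau could not undo its need for much more drug to inhibit supercoiling, and a low plateau would only point in the same direction. Neither outcome would change the entry, so carry on with the ordinary analysis.

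1. Run both enzymes through the ciprofloxacin series under identical conditions, including a reaction without drug for each.
2. Quantify the supercoiled product and express activity relative to that enzyme's drug-free reaction. This scaling is appropriate for finding the concentration that halves catalysis.
3. Fit each inhibition curve, making sure that the doses bracket its midpoint, and obtain the IC50 with its uncertainty from your replicates.
4. Divide the variant's IC50 by the wild-type IC50 to get the fold change.
5. Record both values, their ratio and the assay conditions, so that readers can see that the statement concerns inhibition of the purified enzyme.

If the numbers come out as you suppose, the entry can read, "Less sensitive to ciprofloxacin than wild type, with a supercoiling IC50 about twentyfold higher." Skip the extra gels and add the flag.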